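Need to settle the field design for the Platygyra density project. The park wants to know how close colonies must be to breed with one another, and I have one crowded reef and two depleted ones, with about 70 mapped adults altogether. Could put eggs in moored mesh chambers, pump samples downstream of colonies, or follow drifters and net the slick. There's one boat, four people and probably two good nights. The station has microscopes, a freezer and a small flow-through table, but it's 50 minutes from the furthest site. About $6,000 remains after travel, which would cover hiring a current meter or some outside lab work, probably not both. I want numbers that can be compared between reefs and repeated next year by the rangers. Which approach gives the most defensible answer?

Moored mesh chambers with larval genotyping are the most defensible choice. Chambers give a known mother, position and exposure time, and rangers can repeat them. Genotypes identify the father: Platygyra can self, so a few percent fertilisation could all be selfing even with negative controls.

1. Choose about four mothers per reef, spanning nearest-neighbour distances from under 2 m to over 20 m, and confirm they are one species.
2. Set lit moorings by day, with three chambers per mother. Use 100 micron mesh and hold them just below the surface, where bundles break up.
3. Load roughly 200 eggs' worth of bundles per chamber, plus a capped selfing control per mother. Record which neighbours spawn and when.
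4. Retrieve after 60 minutes and rinse in sperm-free seawater aboard, so travel time adds no exposure.
5. Hold at reef temperature and count live at three and six hours, as selfing can be delayed. Isolate embryos by the four-cell stage, rear for 36 hours and preserve them and adult tissue in 95% ethanol.
6. Assign paternity with mothers included as candidate fathers. Multiply fertilisation by the outcrossed fraction and model that against distance to the nearest simultaneous spawner, treating mothers as the replicates.

One boat is unlikely to cover three reefs at once, so I'd work the crowded reef and one depleted reef each night if they are close enough. Otherwise, I'd do two reefs properly.

The money should go on SNP genotyping of adults and larvae. Flow changes what any distance means, so estimate it with cheap drifters. Mesh restricts sperm exchange, so the results are a comparative index, and ranger counts without genotypes only give an upper limit on outcrossing in the chambers. Pumping is better for measuring sperm dilution, and slick netting is the fallback for a reef-wide figure if loading proves too slow in rehearsal.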